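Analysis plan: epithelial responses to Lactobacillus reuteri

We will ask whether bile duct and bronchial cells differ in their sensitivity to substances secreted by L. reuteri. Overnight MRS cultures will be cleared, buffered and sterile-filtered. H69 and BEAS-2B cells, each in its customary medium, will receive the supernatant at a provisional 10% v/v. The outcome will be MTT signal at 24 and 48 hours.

Comparing both lines with untreated cells at 10% would chiefly measure broth damage, since MRS halves the 24-hour signal near 3% in BEAS-2B and 30% in H69. The gap could stem from cellular defences or from culture conditions. We will first titrate pH-matched, uninoculated broth twofold from 40% to below 0.1% for each line and time. Hoping to find a workable window, we will then pair supernatant with broth from 4% to 0.0625%. Only doses where broth leaves both lines about 90% of untreated signal or more will enter the broth-normalised comparison.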